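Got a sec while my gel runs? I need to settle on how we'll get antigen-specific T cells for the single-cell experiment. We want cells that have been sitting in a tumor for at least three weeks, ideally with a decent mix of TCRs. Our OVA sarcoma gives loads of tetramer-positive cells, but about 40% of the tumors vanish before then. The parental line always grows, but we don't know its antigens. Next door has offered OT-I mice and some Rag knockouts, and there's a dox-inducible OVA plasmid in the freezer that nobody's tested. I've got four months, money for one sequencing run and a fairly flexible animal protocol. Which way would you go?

I'd keep the OVA sarcoma and implant extra mice, since it already gives you polyclonal, identifiable cells.

1. Implant about 20 to get roughly 12 persistent tumors, and rehearse the digest and sort on two.
2. At three to four weeks, sort tetramer-positive CD8 cells from five or six tumors, saving tissue to confirm OVA retention.
3. Hashtag by mouse and run 5′ expression with TCR sequencing, aiming for 10,000 cells.

You'll be studying tumors that escaped rejection, so record their growth curves. If too few persist, try three to five times the inoculum, or pilot one 200 µg intraperitoneal dose of anti-CD8 at implantation to blunt rejection. CD8 cells take about three weeks to return, so you'd need a later harvest, and their repertoire may differ. After that, try polyclonal T cell transfer into tumor-bearing Rag knockouts, accepting homeostatic proliferation as a confounder. OT-I gives you only one TCR, and validating the inducible line could eat your four months.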